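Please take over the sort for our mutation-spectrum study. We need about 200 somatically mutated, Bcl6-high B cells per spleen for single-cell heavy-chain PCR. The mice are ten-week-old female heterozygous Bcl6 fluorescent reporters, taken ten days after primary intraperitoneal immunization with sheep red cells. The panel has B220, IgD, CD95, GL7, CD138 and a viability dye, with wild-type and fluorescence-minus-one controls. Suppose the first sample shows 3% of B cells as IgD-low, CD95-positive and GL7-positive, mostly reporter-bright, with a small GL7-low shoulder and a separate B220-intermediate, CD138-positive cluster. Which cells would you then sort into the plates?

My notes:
Three percent of B cells with low IgD, CD95 and GL7 is a believable germinal center response ten days after sheep red cells. Those surface markers can also appear on recently activated cells that have not mutated, which would worry me at day three or four. By day ten this strongly T-dependent antigen should have established germinal centers, and the bright reporter independently supports that identity. I expect modest mutation loads and some germline sequences, both normal for a primary response.

Could the reporter mislead me? An insertion may compromise its Bcl6 allele, but these mice retain a normal copy and have evidently made a healthy response. Bcl6 is autosomal, so using females introduces no mosaic silencing. Fluorescence could linger after Bcl6 falls in departing cells, although requiring the full surface phenotype should keep that contribution small, and recent emigrants would carry their mutations anyway.

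The GL7-low shoulder may contain cells entering or leaving the reaction, and I have no need to resolve that mixture. The B220-intermediate, CD138-positive cluster looks like plasmablasts and plasma cells. Their abundant heavy-chain transcripts might make amplification easy, but they have shut down Bcl6 and many will be extrafollicular, with few mutations. Neither population fits the request.

Numbers give me no reason to widen the gate. Tens of millions of splenic B cells at this frequency leave hundreds of thousands of candidates even after handling losses. I can take the whole bright population without skimming its extreme tail, which might skew the balance of dark-zone and light-zone cells.

I will sort live, single, B220-high, CD138-negative, IgD-low, CD95-positive, GL7-high, reporter-bright cells, one per well, with boundaries set from the existing controls. The shoulder and the CD138 cluster stay out. About four 96-well plates per spleen should allow for ordinary PCR failures and unmutated cells while leaving roughly 200 useful sequences. I am confident that the conventional germinal center gate is right here.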